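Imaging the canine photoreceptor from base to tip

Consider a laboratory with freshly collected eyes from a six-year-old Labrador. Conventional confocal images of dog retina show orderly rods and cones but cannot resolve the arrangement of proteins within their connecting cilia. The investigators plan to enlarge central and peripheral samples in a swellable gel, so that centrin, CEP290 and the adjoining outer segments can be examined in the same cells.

The decisive step is prolonged fixation. Once the cornea, lens and vitreous are removed, immerse the eyecup in 4% paraformaldehyde for 3 hours and transfer it to 2% for 24 hours. The 15-minute treatment customary for mice leaves canine outer segments fragmented and distended, a failure that tubulin staining alone can conceal.

Only then cut 5 mm punches and detach the pigment epithelium. Anchor the retina in 2% acrylamide and 1.4% formaldehyde overnight at 37°C. Infiltrate with initiator-free monomer for 90 minutes, then polymerize with initiators for 45 minutes on ice and an hour at 37°C. Denature in SDS buffer for a full 90 minutes at 95°C, expand and stain.

Because this schedule rests on limited evidence, verify each preparation. Judge preservation from rhodopsin and cone arrestin labeling against an unexpanded section. Estimate local expansion by dividing the connecting cilium's acetylated tubulin width by 201 nm, a mouse value assumed to hold in dogs. Expect about 3.8, with centrin internal to the axoneme and CEP290 external.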